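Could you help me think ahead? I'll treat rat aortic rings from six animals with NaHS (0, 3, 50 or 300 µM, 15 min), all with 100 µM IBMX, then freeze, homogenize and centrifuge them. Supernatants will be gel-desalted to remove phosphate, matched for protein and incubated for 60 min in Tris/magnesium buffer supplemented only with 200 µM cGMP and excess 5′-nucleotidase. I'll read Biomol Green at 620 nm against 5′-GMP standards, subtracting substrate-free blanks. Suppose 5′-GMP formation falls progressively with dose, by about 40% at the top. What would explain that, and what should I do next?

The extracts are desalted and receive no GTP. Soluble guanylate cyclase will be present, but without its substrate it cannot meaningfully alter a 200 µM cGMP pool, whatever sulfide does to it. Desalting also removes free sulfide and most of the IBMX, which every group received, and the nucleotidase is in excess.

The fall therefore indicates reduced cGMP phosphodiesterase activity that survives extraction, plausibly through a persistent modification of PDE5. Next, repeat the assay with and without sildenafil to see whether the lost activity is the PDE5 component. Then treat extracts with DTT, since recovery would support a reversible thiol modification such as persulfidation.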